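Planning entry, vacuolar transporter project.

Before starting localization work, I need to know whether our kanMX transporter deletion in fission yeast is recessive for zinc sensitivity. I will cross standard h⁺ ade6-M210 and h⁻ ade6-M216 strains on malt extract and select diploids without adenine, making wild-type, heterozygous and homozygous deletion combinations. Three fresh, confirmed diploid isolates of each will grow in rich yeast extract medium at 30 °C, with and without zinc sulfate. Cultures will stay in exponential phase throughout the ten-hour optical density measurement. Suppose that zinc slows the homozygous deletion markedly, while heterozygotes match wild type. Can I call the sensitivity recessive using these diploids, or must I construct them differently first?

The weakest-looking component is the mating-type pair. Besides making the cross possible, h⁺ and h⁻ together leave the diploid able to enter meiosis, and a culture full of spores or haploid segregants would say little about dominance. But sporulation is triggered by starvation, particularly for nitrogen. The malt extract step ends before the assay, the isolates are fresh and confirmed, and they remain exponential in rich medium. Even if zinc prompted an occasional meiosis, ten hours allows only about four doublings, too few for rare segregants to take over.

The ade6 alleles also carry a potential complication, because adenine-limited mutants accumulate a red pigment in the vacuole, the very compartment under study. However, M210 and M216 complement each other, so these diploids make their own adenine. Any shortfall in complementation is shared by all three genotypes. The kanMX cassette varies in copy number, but no G418 is present, and a cassette burden would not readily explain a zinc-specific defect against the untreated controls. An effect on a neighbouring gene would concern the cause of the phenotype, leaving its inheritance unchanged.

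Zinc sulfate brings sulfate and slight acidity, while yeast extract binds some of the metal. All strains meet the same medium, and the marked slowing of the homozygote shows that enough zinc remains available to discriminate between them. Optical density responds to cell size, but comparing diploids with diploids removes the ploidy difference, and modest shape changes are unlikely to mimic a sustained difference in growth rate.

Finally, a heterozygote could look normal by losing its deletion allele. That would have to happen in three separate, freshly confirmed isolates, which is not a credible explanation.

Use these diploids as planned, with no different construction. If the heterozygotes match wild type while the homozygous deletion slows markedly, you can confidently call the zinc sensitivity recessive at the concentration and growth conditions tested.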